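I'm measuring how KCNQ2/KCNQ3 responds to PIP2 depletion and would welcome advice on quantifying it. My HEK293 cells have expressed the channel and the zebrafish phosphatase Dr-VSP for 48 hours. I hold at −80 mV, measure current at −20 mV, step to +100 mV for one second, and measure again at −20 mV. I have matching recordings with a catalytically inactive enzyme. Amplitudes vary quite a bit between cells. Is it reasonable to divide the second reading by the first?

It is. Such ratios can mislead with rapamycin-recruited enzymes like Pseudojanin, which are active throughout expression and may suppress current before induction. Findings on that vary between labs, so check uninduced current density against a dead control if you ever switch to one. Dr-VSP, however, needs strong depolarisation. It is essentially off at the cells' resting potential and at your holding and test voltages, so your first reading is a valid reference.

1. Subtract leak and average the steady current at −20 mV before the depleting step.
2. Read the current at a fixed, short delay after returning to −20 mV, allowing the gating relaxation to settle before much PIP2 is resynthesised.
3. Calculate fractional inhibition = 1 − (after / before) for each cell. This handles your variation in amplitude.
4. Analyse the inactive-enzyme cells identically and compare the groups, which accounts for effects of the voltage step itself.
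5. Let the current recover fully before repeating, and average repeats within each cell.

Report the individual values with group means and confidence intervals. Reversible inhibition beyond that in the controls supports PIP2 dependence.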